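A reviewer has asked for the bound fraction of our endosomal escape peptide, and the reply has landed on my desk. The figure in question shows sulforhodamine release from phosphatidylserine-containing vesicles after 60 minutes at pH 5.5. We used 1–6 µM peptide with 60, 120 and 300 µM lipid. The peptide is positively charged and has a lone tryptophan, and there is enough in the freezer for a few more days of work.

Most people would plot the dose giving equal release against lipid and extract a partition coefficient from the slope and intercept. I would get only an apparent coefficient that way, potentially severalfold above a spectroscopic one, even with tiny residuals. Whether our peptide shows that bias is uncertain, as support for it is sparse. Comparing both estimates will tell me.

What I really need is the unbound concentration. I will set up the figure's mixtures with unloaded vesicles, preserving buffer, pH, temperature and the 60-minute wait. Then I will take stirred spectra, exciting at 280 nm, and subtract lipid-only backgrounds.

A log-normal fit to 4 µM peptide in buffer sets the free band's center and width. Keeping those fixed, I will fit each mixture with an additional, adjustable log-normal band, checking that it lies at shorter wavelength. Unbound peptide equals 4 µM times the mixture's free amplitude over the standard's. The bound fraction is one minus unbound over total.

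Each mixture gets its own value, since the coefficient may vary non-monotonically with both concentrations.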